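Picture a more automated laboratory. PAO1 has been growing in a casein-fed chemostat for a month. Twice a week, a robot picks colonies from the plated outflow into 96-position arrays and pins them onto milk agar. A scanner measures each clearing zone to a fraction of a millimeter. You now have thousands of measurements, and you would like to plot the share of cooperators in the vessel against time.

What the scanner sees is mostly the work of one enzyme, LasB, cutting up milk protein. Inside the vessel, however, cells also need a secreted aminopeptidase called PaAP, and making that requires RpoS. An rpoS mutant lets its neighbors supply PaAP and still gives you a beautiful halo. Measuring the circle more precisely will never reveal it. On casein, such mutants can climb to something like one cell in four.

So have the robot pin each fresh array three times, with wild-type, lasR and rpoS controls, and incubate at 37°C. Keep your milk plate, which is 4% skim milk in quarter-strength LB, and scan it at 18 hours. Add M9 with 0.1% adenosine as its only carbon source, read at 48 hours, to report LasR. Then add the plate that exposes our mutant: M9 without ammonium, with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, or NAG. Read that at 24 hours, and call feeble growth negative.

How do you sort them? Three positives make a provisional cooperator. A halo without NAG growth marks an rpoS-type cheater, whatever adenosine says. Passing NAG alone marks a lasR type, and three negatives mark a double defect. Add those three groups for your cheater total. Keep clones that miss only adenosine apart as intermediates, and pin anything else again.

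Now test your calls, and do include the cooperators. Put borderline clones and some positives into liquid NAG at OD600 0.05 for 18 hours. Wild type should reach around 1.3, nulls stay below 0.1, and leaky mutants may show themselves by falling far short. Next, give representatives 24 hours on casein, both alone and as a marked 1:99 minority with a cooperator. Growth rate is ln(final CFU/initial CFU) divided by time. A cheater does badly alone but beats its partner's rate in company. Sequence rpoS, lasR and psdR in a sample, and match partners for psdR so that better peptide uptake doesn't fool you.

Those checks matter because nobody knows why NAG works, and the evidence for it is narrow. Let them tell you whether it holds in your chemostat.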